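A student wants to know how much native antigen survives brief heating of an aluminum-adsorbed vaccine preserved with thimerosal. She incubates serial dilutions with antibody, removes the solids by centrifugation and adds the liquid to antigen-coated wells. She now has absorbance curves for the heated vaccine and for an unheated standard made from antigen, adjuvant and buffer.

1. Only the sample contains thimerosal, so what could happen in the wells?

Being soluble, it reaches them and can lower maximum absorbance and change the slope, possibly by harming the coating or antibody.

2. Why might her standard mislead?

Lower absorbance reads as more antigen, so borrowing its curve parameters could understate heat damage.

3. What should she do instead?

She should rerun beside identical unheated vaccine, thimerosal included, and fix that control's logistic plateaus and slope for the sample. Percent surviving is 100 × control midpoint concentration/sample midpoint concentration.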